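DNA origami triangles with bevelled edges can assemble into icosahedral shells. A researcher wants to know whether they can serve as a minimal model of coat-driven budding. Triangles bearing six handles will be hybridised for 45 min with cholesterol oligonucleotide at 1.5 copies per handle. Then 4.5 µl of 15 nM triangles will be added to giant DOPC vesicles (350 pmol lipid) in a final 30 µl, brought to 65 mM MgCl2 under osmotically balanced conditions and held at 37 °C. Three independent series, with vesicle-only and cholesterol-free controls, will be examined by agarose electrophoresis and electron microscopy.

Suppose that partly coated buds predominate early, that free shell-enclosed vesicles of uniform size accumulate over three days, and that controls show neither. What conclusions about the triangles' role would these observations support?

Electrophoresis reports the release of particles small enough to enter the gel, while microscopy shows their shape and whether a coat surrounds a membrane. Neither measures force, so the question is what could produce these particles if shell assembly did no work.

Cholesterol insertion is one candidate, because it expands the outer leaflet, and the cholesterol-free control removes both this effect and coat attachment. However, the sample contains about 68 fmol of triangles and, at nine oligonucleotides each, 0.6 pmol of cholesterol. Against roughly 175 pmol of outer-leaflet lipid, that is 0.35 mol%, or roughly 0.2% extra area. A bud a few tens of nanometres in radius needs a leaflet area difference of roughly 10 to 20%. The anchors could assist slightly, but even beneath a triangle, six cholesterols are spread among well over a thousand lipids. Insertion alone, like crowding by unassembled triangles, would be expected to give variable protrusions or tubules, with no reason for them to match a closed shell.

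Another possibility is that shells merely enclose small vesicles already present, or fragments made during grid preparation. That could contribute some particles, but it poorly explains an early population of partly coated buds followed by accumulating free products. The controls also show that magnesium, incubation and handling do not produce these structures by themselves.

The observations would therefore support the conclusion that membrane-anchored triangles assemble into a curved coat that drives budding and sets the size of the product, with release requiring no dedicated scission protein or nucleotide fuel. Partly coated buds are plausible intermediates, although snapshots do not establish how the neck breaks. The system would be a reasonable minimal model of coat-driven budding under these conditions, and anchored triangles unable to bind one another would provide a further direct test.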